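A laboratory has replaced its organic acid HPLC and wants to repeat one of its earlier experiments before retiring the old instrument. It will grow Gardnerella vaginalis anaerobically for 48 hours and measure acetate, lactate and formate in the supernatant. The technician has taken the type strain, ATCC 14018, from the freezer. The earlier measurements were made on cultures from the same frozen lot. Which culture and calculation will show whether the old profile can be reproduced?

Start with what determines a peak. The concentration of an acid in a supernatant is what the broth supplied, plus what the cells released, minus what they consumed. Subtracting the broth isolates the cells' contribution:

Net secretion = concentration in culture − concentration in matched uninoculated medium.

That quantity depends on the strain's working enzymes and the growth conditions. It describes a species only if the strain is typical. ATCC 14018 is atypical for formate: it has a premature stop in its pyruvate formate-lyase gene and releases no detectable formate, whereas UPII 315-A and other Gardnerella secrete it. Anyone seeking a species representative would therefore need to verify the relevant pathways before considering type status.

Here, however, the quantity wanted is a difference:

Change = new net secretion − earlier net secretion.

Both terms come from the same frozen lot. Any peculiarity of the strain appears in both, and nothing is being inferred about the rest of the species. Substituting another isolate would add a biological difference to the comparison. ATCC 14018 is the right choice, and the work can proceed as planned.

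1. Revive the stock using the original broth, inoculum and anaerobic conditions, since each can affect yield.
2. Incubate three cultures and matched uninoculated medium for 48 hours.
3. Record growth, pellet the cells and filter the supernatants as before.
4. Quantify each acid against fresh standards, running portions of each sample on both instruments.
5. Subtract the medium values and compare the means and scatter with the earlier records.

Disagreement between instruments on the same sample points to the analysis. A shift seen on both points to something they share, such as the cultures or standards. Undetectable net formate is expected and gives no reason to change strains. Report the result as the profile of ATCC 14018.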